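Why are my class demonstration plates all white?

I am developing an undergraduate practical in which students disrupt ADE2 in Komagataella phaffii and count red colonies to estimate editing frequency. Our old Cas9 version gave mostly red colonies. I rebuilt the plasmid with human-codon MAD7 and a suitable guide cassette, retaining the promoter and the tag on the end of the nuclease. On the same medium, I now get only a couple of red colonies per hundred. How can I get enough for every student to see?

Most people would order new guides first, but those will not rescue a poorly functioning nuclease cassette. Your retained tag is probably the SV40 nuclear localization signal, which works for Cas9 yet usually cripples editing by human-codon MAD7 in this yeast. Swap it for the K. phaffii Set7 signal, and pair that with an exact coding sequence already proven alongside it. Human optimizations vary severalfold in performance, so compare several if you lack a proven one. Evidence across loci is limited, so count red colonies and sequence a few before term starts.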